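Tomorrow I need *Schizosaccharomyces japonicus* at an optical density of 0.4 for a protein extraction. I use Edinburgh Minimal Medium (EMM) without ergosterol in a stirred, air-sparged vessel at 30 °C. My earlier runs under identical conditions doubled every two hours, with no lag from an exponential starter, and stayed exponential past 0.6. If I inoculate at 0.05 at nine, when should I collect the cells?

Collect at about three in the afternoon. The time required is lag + doubling time × log₂(target/start), which gives three doublings, or six hours. Take a reading shortly beforehand.

EMM becomes uncertain for this yeast under strictly anaerobic conditions. It needs no added sterols there, but results differ among laboratories, so you would check the medium yourself after an anaerobic preculture. Your vessel is supplied with air, and your timing comes from matching runs. Keep your usual medium and starter, and go ahead.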